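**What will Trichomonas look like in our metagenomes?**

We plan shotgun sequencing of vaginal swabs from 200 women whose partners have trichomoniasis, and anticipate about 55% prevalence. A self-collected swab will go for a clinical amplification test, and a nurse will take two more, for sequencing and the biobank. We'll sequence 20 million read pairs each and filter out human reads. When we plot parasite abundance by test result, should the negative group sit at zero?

**Best answer**

You are sorting people with one specimen and measuring them with another, in a group where over half are affected. No test can amplify what its specimen lacks, and the more cases there are to miss, the less clean the negative group becomes.

With 110 infections and an assumed clinical sensitivity of 95%, five or six infected women would be among roughly 95 negatives. Most of that group should sit at or near zero, but a few may not. Because the diagnostic has the better detection limit, you might trim those points as spillover, and lose your only sign that the labels were wrong.

Chlamydial 16S reads in test-negative women from high-prevalence cohorts can mostly be true infections, probably missed through sampling or low burden. I can only suspect the same for Trichomonas, and wouldn't assume that as many will confirm.

Keep the reads and investigate them. Check that they map specifically to the parasite, and whether they also appear in blanks or follow heavily infected neighbouring samples, which would favour contamination. Then run replicate T. vaginalis qPCR on separately extracted biobank swabs, including some from women negative by both methods. Real misses should amplify far more often than those do. Move confirmed women into the infected group, and show the plot with both the old and the new labels.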